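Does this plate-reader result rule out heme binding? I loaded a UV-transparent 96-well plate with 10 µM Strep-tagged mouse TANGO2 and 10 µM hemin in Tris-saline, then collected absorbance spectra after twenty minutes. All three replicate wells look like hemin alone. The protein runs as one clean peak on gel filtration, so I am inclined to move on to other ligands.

**Best answer:** You can't rule it out yet. With ferric hemin, TANGO2-family proteins can need over four hours to develop a Soret peak, while reductant can bring it earlier and make it taller. Load matched wells with and without 5 mM fresh dithiothreitol, including hemin-only and protein-only wells for each. Keep the plate sealed and dark, reading hourly for six hours. Subtract both buffer-corrected controls and watch near 412 nm before titrating or calling it negative. The timing rests mainly on one bacterial homolog, so let your own plateau set the wait.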